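Dear student,

A hasty wheat geneticist, finding a marker in a line that has lost the end of a chromosome, would place it nearer the centre than the break. Yet such a line can keep a scrap from near the tip, too small to see by staining, and markers on it get badly misplaced. A stock's description records what somebody noticed, and its chromosomes may hold more.

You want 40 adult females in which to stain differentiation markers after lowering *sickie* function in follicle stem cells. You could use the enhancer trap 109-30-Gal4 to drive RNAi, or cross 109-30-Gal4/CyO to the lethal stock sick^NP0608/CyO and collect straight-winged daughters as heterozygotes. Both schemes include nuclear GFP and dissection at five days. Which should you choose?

Like the wheat line, your driver is being taken at its description. The wheat conceals an extra piece and yields a false presence, whereas the driver conceals a damaged gene and would yield an unexplained absence. You would wait for a third of the progeny and find about none.

Mapping places 109-30-Gal4 inside *sickie*, and it fails to complement sick^NP0608, so write it as a mutant chromosome in every scheme. Take the RNAi route. Include temperature-sensitive Gal80, rear the flies at 18 °C, and shift adults to 29 °C. Put controls carrying the same driver through the same shift.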